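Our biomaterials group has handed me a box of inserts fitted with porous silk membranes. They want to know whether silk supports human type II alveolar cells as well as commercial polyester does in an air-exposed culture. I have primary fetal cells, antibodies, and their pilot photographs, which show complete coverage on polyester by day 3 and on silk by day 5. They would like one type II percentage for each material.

My biggest decision is when to take the liquid off. Lifting each material as it reaches coverage sounds fair, but that first sheet is type I-like. The type II cells gather on it later, and more of them gather if it stays submerged. Lifting at coverage would shortchange both materials and give them unequal time under medium. I need to grow the population before I mature it.

First, I will coat both membranes with growth factor-reduced Matrigel and seed 50,000–60,000 cells/cm². The medium will contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide from start to finish, with changes every two to three days. Standard supplier medium risks turning the cells spindly.

Second, I will run a submerged series on each material, fixing on days 3, 7, 14, and 21. My score is 100 × HTII-280+ cells / total nuclei, with HTI-56 marking type I cells. Pro-SP-C would make almost every immature cell look like type II. I also need counts per area, since other cells detaching from silk could raise the percentage without any expansion.

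Third, I will keep the main cultures covered until the plateau seen in that series. Day 14 is my default, and waiting a third week risks a decline. That default rests on limited work with one cell source, and I cannot assume it holds on silk. If the plateaus differ, I will run both materials on both schedules.

Fourth, I will empty the upper chambers and allow 7–14 days in air, normally finishing on days 21–28. Early-lifted and never-lifted inserts harvested on the same day will separate the effect of air from that of age.

Finally, I will repeat the counts, image junctions, and measure phosphatidylcholine. Homogenates give only lipid content, so I will collect apical washes if the group asks about secretion. Each percentage I report will carry its culture schedule.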